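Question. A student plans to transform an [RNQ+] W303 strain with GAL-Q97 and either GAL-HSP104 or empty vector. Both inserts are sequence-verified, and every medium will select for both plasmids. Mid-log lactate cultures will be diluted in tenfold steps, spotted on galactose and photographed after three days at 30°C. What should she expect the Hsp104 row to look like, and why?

Model answer. Plasmid loss is an unlikely complication, because selection is maintained throughout. More significant is that the harmful protein and its antagonist both begin to be made at the moment the test starts. Such a test measures speed as well as efficacy, since protection that takes many hours arrives too late for most cells.

Strongly expressed Q97 aggregates in about half of expressing cells by four hours, and in almost all by six, leaving newly induced Hsp104 little time. The row may therefore show only isolated colonies. The student could mistake these for spontaneous mutants and conclude that Hsp104 does not suppress.

Such colonies can be specific to the suppressor, and probably arise from cells that have gradually lost their Rnq1 prion seeds. She should count them across independent transformants and compare with empty vector, since recurrence with Hsp104 alone supports suppression. To obtain uniform rescue, she should also grow a portion of each culture overnight in selective medium with 2% galactose, then match densities and spot as planned. By that route she can expect even Hsp104 spots, with the identically treated vector row still inhibited.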